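Dear student,

Seeing a mutant mouse behave normally, a hasty reader would decide that its gene deletion had spared the brain region responsible. Yet electrical recordings can show that many neurons there lack the targeted receptor. Possibly the rest carry the task, while probably also masking their neighbours in stained sections. Success at a task shows only that enough function remains, and enough may be far less than normal. Keep that in mind for your project.

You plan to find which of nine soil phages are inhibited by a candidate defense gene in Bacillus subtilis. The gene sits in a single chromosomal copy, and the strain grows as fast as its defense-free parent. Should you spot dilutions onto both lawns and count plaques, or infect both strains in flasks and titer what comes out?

Making a plaque is the phage's task, and it can probably manage with many fewer offspring than usual. You could therefore list an inhibited phage as untouched, just as one might call that brain region spared. The likeness is only in the logic. You have no need to examine single cells, because total progeny measures what you want.

I would use the flasks for all nine. Plaque assays can understate protection that liquid growth reveals, although the evidence comes from one enteric defense family and I only suspect it in Bacillus. Start equally dense cultures with 0.001 to 0.01 phage per cell. Use a time course to find when phage on the parent have multiplied a hundredfold and are still increasing. Harvest then, remove cells, and titer everything on the parent, with three biological replicates. Keep a set of spot plates too, since some systems may do better on agar, and call no phage unaffected until both measurements agree.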